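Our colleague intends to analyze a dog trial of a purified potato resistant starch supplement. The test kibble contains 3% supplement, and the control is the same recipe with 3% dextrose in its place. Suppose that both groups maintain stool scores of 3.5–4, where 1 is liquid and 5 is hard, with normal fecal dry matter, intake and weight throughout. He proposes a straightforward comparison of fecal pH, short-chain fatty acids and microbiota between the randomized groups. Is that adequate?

A hasty verdict against the dextrose would throw away a sound control. The trouble arises when starch-free food contains around 45% dextrose. Dogs then have diarrhea and lose appetite and weight, and their high fecal pH, depleted short-chain fatty acids and unusual microbiota may well be signs of that illness. Such a control can make any starch food look prebiotic, and conclusions must then rest on the tolerated diets alone.

Here the animals' condition answers the concern. A small dose would not establish tolerance by itself, but firm stools with normal dry matter, intake and weight do. The rest of the recipe is also shared, so the comparison isolates the exchange of supplement for dextrose. There is no reason to reformulate.

Research groups report mixed results for resistant starch, so he should check its effect in these dogs by estimating each difference with a confidence interval, allowing for multiple testing across bacterial taxa. He should include the tolerance records in his report, keep the control and run the comparison as proposed.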